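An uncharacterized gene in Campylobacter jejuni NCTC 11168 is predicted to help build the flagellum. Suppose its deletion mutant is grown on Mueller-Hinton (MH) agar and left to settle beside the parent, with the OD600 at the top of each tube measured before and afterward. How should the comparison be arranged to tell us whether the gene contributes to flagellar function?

Flagella promote clumping, and clumps sink, so we measure 100 × (starting OD − final OD) / starting OD. This value has a ceiling. A slower strain can eventually match a faster one, so equal readings need not mean equal flagella.

The partly impaired cjridA mutant reproducibly settles less than its parent at 24 hours in MH with 0.002% Tween-20. Less securely, from anecdote, the gap is absent in PBS and plain MH and fades by 48 hours. The detergent might weaken adhesion, or both strains might simply finish settling in plain media before being read.

It follows that Tween-20 broth at 24 hours is a sensible default, but an untested mutant needs both medium and time varied. Stand 5 mL suspensions of mutant, parent and an aflagellate control, at OD600 1.0, in all three media at room temperature. Read the top 1 mL initially and, from separate tubes, at 2, 6, 24 and 48 hours.

Keep a plain medium if it separates the strains, and confirm a Tween-only gap by complementation. If none appears, judge the gene by motility and microscopy.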